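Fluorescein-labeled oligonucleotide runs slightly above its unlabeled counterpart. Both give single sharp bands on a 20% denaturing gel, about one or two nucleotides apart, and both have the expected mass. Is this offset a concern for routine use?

No, that offset is normal. Fluorescein and its linker add roughly 500 to 600 Da and some hydrophobic bulk, which commonly slows an oligo by the equivalent of a nucleotide or two on a 20% denaturing gel. The exact shift depends on the length, sequence and linker, and is usually more noticeable for shorter oligos. With single sharp bands and the expected masses, both are ready to use without further purification.

The offset only matters when you assign sizes at single-nucleotide resolution, as in primer extension or cleavage site mapping. For that, use markers carrying the same label and, ideally, the same sequence and end chemistry. For routine gels, the labeled starting material in an adjacent lane is enough.

When comparing amounts, image the fluorescein before staining, because SYBR Gold and similar stains appear in the same channel. Store the labeled oligo in aliquots at −20 °C, protected from light, in a buffer around pH 8, since fluorescein gets dimmer below about pH 7.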